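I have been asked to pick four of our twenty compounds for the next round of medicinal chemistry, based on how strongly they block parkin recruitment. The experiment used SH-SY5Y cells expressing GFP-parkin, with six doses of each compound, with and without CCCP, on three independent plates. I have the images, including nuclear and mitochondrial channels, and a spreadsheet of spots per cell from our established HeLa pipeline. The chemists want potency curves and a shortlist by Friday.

These numbers arise when parkin moves onto depolarized mitochondria and software logs each bright patch as one object. SH-SY5Y cells tend to make only one or two big patches. A compound could drain much of the parkin from a patch that still counts as one, so my curves could make useful inhibitors look weak, even with a convincing CCCP control.

Before fitting anything, I'll open the control images and make sure the size filter keeps big clusters. If puncta are few and large, I'll fit curves to two other per-cell values. One is summed punctum area. The other is mean punctum fluorescence divided by mean fluorescence in the remaining cytoplasm. Cells lacking puncta get zero area and no ratio, so I'll list their frequency too.

I'll commit to this before seeing the rankings, and report counts alongside. Any candidate that lowers cell number or changes mitochondrial clustering needs a second look. There is too little evidence to say how far counts typically mislead, so I can't simply apply a correction to the spreadsheet.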